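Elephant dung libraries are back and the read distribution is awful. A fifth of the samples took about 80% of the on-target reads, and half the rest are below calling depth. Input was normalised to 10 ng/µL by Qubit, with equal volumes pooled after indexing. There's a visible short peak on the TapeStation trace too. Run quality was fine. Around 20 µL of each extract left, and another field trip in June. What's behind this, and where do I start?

Most likely the elephant DNA fraction varies widely, since Qubit also counts bacterial and plant DNA. Host-poor samples then make adapter or primer dimer, probably your short peak.

- Start with a short single-copy elephant qPCR on 1 µL of each extract, neat and diluted tenfold. Late amplification in the weak libraries confirms low host DNA. A shift well under 3.3 cycles suggests inhibition, so dilute or clean those.
- Remove dimer with about 0.8× beads, checking that this spares your product size.
- Repool existing libraries by on-target reads, leaving out the dominant fifth, and check with a shallow run.
- Remake only the failures, normalised by host copies.

In June, swab fresh dung surfaces into lysis buffer, in duplicate, to replace extracts with too little elephant DNA.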